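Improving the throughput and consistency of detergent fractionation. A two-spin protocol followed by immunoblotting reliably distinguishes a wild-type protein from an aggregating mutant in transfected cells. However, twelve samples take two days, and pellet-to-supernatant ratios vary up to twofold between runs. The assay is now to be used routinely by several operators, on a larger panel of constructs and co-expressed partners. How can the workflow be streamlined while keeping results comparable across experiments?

Keep the validated fractionation, move routine detection to dot blots, and normalize to shared references in every run. Blotting usually takes most of the time, while expression differences and pellet handling are the likeliest sources of variation.

1. Standardize seeding, harvest time and total DNA, balancing partners with empty vector, because aggregation depends steeply on expression.
2. Use one batch of lysis buffer with nuclease and magnesium, and equalize lysates to about 1 mg/ml. Fix spin force, time and temperature.
3. Orient tubes consistently to locate invisible pellets, and dissolve pellets completely in a fixed volume of 2% SDS with heat and sonication. Fractions can then be frozen for batch detection.
4. Dilute to matched buffer containing under 0.1% SDS and load duplicates onto nitrocellulose with a 96-well manifold. Use fluorescent detection and a standard dilution series to confirm linearity.
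5. Include freshly transfected wild type and mutant each time. Report pellet divided by pellet plus supernatant, corrected for volumes, which is more stable than the simple ratio. Analyse three independent transfections with run as a blocking factor.
6. Fractionate each new partner alone, with the same tag and conditions, even if it looks diffuse by imaging. Some, such as the engineered SOD1 monomer F50E/G51E, can pellet on their own when overexpressed and mimic recruitment. For those, keep a partner-only sample in every run and confirm association independently.

Before switching, have each operator process the same split lysate by both methods, which separates handling from transfection variability and sets acceptance limits. If antibody background or shared tags make dots ambiguous, use 26-well precast gels with rapid transfer instead.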